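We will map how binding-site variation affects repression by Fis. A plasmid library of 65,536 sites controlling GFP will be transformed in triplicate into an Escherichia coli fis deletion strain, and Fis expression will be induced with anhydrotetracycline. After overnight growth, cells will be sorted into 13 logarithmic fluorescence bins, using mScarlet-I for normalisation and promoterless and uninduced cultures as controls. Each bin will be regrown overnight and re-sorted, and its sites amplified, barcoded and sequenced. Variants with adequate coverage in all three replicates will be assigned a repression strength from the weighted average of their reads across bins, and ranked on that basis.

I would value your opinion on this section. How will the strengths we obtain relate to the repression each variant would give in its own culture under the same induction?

My first question is whether regrowth and PCR could distort the counts enough to scramble the ranking. The score depends on where a variant's reads fall across bins, so a growth or amplification bias that affects that variant equally in every bin cancels. These are also nearly identical amplicons, differing in only a short site. To move a score substantially, bias would have to favour the same variant severalfold in some bins over others. Competition differs somewhat among bins, but each variant should occupy a few neighbouring ones, so I would expect shifts of a fraction of a bin. Re-sorting removes stray cells, and the coverage requirement excludes the variants most vulnerable to sampling noise. Bin read totals should be scaled to the original sorted cell fractions, so that sequencing depth does not set the weights.

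I also wonder about the ends of the scale. Strongly repressed variants may approach autofluorescence, and the outer bins cannot resolve differences within them. That would compress the extremes and blur their order without reversing the overall relationship. The promoterless control will show where that floor lies.

Finally, a site could change basal promoter activity as well as Fis binding. That would affect an individual culture too, so it would not create disagreement in induced fluorescence. It matters when attributing a particular variant's low expression to Fis, for which its uninduced expression is the appropriate reference.

I expect the strengths to track individually measured repression well, with an approximately monotonic relationship and reliable separation of strong, intermediate and weak sites. An average over logarithmic bins will relate more nearly to log fluorescence than to linear fold repression, and near-ties will sometimes swap places. I would proceed as planned, using a small panel of individual clones if you want to convert scores into fold repression.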